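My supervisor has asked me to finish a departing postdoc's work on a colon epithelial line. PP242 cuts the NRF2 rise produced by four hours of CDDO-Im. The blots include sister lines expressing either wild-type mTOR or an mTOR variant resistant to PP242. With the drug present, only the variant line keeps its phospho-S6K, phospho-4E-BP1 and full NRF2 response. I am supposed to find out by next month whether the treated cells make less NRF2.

I would hesitate if the case rested on PP242 sensitivity and a vanished phospho-S6K band. That drug can stop NRF2 building up in HEK293T cells while Torin1, rapamycin and nutrient withdrawal leave the response alone, so another target is the likely culprit there. Experience elsewhere is mixed, which is why one checks in one's own line.

The resistant variant has already supplied that check. PP242's other targets are still exposed in those cells, yet keeping mTOR active brings NRF2 back, and extra wild-type mTOR doesn't. I can accept the target and get on with the question I was given.

I'll treat the wild-type and variant lines with 2 μM MLN4924 or solvent for four hours, each with and without PP242, in one incubator. Accumulation will be loading-corrected NRF2 with MLN4924 minus the matching solvent value. If PP242 leaves that unchanged, reduced synthesis is unlikely. If it lowers accumulation only in the wild-type line, I'll pursue mTOR-dependent production with mRNA measurements and pulse labelling.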